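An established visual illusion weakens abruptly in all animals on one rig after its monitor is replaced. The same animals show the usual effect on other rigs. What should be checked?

Check the new monitor's luminance and gamma first. The old lookup table is probably still loaded, or has been reset, so the same pixel values now give different contrasts. Measure about 15 gray levels with a photometer from the animal's position, on this rig and a good one, then relinearize and match mean luminance and contrast. Disable dynamic contrast, automatic dimming and sharpening beforehand, and confirm that the graphics card and monitor agree on RGB range.

Timing comes next, or first if the illusion depends on motion or brief presentations. The display may have defaulted to 60 Hz, changing anything coded in frames. Use a photodiode to check duration, lag and dropped frames, and turn off variable refresh and motion processing.

Then measure the stimulus with a ruler. A different pixel pitch, scaling or screen position changes size, speed and eccentricity, so update the pixels per degree and redo any eye calibration. If color matters, recalibrate for the new primaries too.

The quickest decisive test is to swap monitors with a good rig, carrying over each one's settings. If the weakness follows the monitor despite calibration, replace it with the model that works. If it stays, look at graphics settings, room lighting and anything moved during installation. Keep sessions since the replacement separate in your analysis.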